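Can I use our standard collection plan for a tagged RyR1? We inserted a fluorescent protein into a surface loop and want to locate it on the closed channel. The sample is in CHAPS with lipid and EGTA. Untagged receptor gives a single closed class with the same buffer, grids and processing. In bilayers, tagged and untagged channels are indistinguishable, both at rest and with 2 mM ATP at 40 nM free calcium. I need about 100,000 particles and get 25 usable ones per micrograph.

Size the collection for one dominant closed state, just as you normally would. Dividing 100,000 particles by 25 per micrograph gives 4,000 micrographs, to which you can add your customary margin.

That assumption can fail when an alteration sensitizes the receptor. CHAPS with lipid appears to favor opening, so a channel with a weakened closed state can be mostly open on the grid despite being silent in resting bilayers. Such a channel gives itself away by opening much more than wild type under mild stimulation. Yours matches the untagged receptor in ATP, and the untagged receptor stays closed under your exact conditions. The sensitization that causes the trouble is missing, so you can follow the usual workflow.

1. Freeze the tagged protein with your established buffer and grid support, so that the existing untagged map remains a fair reference.
2. Screen for ice thickness, particle density and a good spread of views. Adjust the micrograph count if the usable yield differs from 25.
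3. Collect the data, then run your normal motion correction, contrast transfer function estimation, picking and classification to remove damaged particles.
4. Refine the main class. Look at the inner helices and gate radius, as you would before labeling any channel structure closed.
5. Align the tagged and untagged maps, filter them to a common resolution, scale them and calculate a difference map.
6. Look for extra density near the insertion site on each of the four subunits. A tag on flexible linkers may be blurred, so try a low-pass filter or focused classification around that loop if the signal is weak.

You have no reason to change detergent, add calmodulin or reserve extra days to recover a minority state. Report the result as the tag's position on the closed receptor, and give the preparation conditions in your methods.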